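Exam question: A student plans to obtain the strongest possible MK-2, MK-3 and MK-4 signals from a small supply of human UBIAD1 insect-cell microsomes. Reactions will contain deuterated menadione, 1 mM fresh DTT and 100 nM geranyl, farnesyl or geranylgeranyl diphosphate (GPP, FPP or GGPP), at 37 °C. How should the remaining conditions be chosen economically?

Model answer: Insufficient reductant is no concern, as 1 mM DTT is well above the 0.1 mM at which activity plateaus.

Scarce enzyme invites optimising with one substrate and transferring the result to the rest. That shortcut assumes a shared optimum, and fails whenever changing the substrate changes the direction of a response.

Optimising with FPP would seem to vindicate the family's usual magnesium supplement. Carrying that choice over to GGPP would probably sacrifice MK-4 signal and waste microsomes.

Added Mg²⁺ can stimulate microsomal UBIAD1 up to 30 mM with GPP and FPP, yet inhibit it with GGPP, for which zero addition is best. Because this does not hold in every laboratory, the student should test all three donors at 0, 0.1, 1, 10 and 30 mM MgCl₂ in 100 mM Tris-HCl, pH 8.5. At 5 µg per tube, one pass costs only 75 µg of protein. The student should then confirm the preparation's best pH and assign each donor its own magnesium concentration.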